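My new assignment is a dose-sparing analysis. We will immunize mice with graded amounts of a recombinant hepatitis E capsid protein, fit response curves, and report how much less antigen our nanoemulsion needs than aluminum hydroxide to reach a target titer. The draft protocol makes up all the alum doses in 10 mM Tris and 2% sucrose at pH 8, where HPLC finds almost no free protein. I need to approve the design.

Our answer is a ratio, so anything that weakens alum inflates it. The buffer could do exactly that. Summing concentration times charge squared over the ions and halving gives an ionic strength of around 5 mM. At that level, well-adsorbed antigen can still be a poor immunogen, and HPLC would never tell me. We could report a large dose saving that ordinary salt would also have delivered.

I will rewrite the alum recipe so that every finished dose contains 140 mM NaCl in 5 mM Tris and 2% sucrose, pH 8. That means accounting for both the gel stock and the diluent. Aluminum, mixing and holding time will stay constant while antigen spans at least a hundredfold range. Before dosing, I will verify that the protein remains mostly bound and keeps its conformational epitopes.

I cannot assume how far the curve will move, because the evidence is sparse and proteins differ. I will request a low-salt series and an antigen-only control, then calculate dose sparing against whichever alum formulation performs better in the mice.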